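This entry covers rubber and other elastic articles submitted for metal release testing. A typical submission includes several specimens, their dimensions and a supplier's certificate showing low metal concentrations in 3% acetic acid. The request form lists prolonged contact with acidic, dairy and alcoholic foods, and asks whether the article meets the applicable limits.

The form lists dairy and alcohol, yet the certificate covers only acid.

1. Mark those two uses as untested, because elastomers that pass easily in acid can fail for lead or nickel in ethanol.
2. Soak separate replicates in 50% ethanol and 3% acetic acid for ten days at 40 °C, because neither is always harsher.
3. Process blanks of both, so contamination cannot masquerade as a difference between them.
4. Check each element's larger concentration against its limit, because the worst liquid varies from metal to metal.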